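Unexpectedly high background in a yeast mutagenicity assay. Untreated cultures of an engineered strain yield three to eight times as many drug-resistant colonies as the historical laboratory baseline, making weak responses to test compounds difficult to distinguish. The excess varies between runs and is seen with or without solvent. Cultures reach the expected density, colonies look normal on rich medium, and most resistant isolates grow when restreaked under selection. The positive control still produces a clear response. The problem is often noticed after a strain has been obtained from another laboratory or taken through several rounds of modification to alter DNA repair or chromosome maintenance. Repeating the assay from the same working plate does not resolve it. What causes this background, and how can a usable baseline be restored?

The likeliest cause is a mutator phenotype, either from the intended repair changes or from an unnoticed mutation acquired during construction or passage. Alternatively, the working plate may already contain resistant cells that seed each culture.

To distinguish them, streak the earliest frozen stock, the working stock and the baseline strain for single colonies. Grow 12 to 20 cultures of each from separate colonies, starting with 100 to 1,000 cells, then plate for resistance and viability and calculate rates by fluctuation analysis. Use one batch of fresh selective plates, so that a high baseline strain reveals any medium problem.

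If the rate returns to normal, pre-existing mutants were responsible, and small inocula from fresh colonies will fix it. If only the working stock is high, replace it from the freezer. If both stocks are high, restore the modified genes or backcross to see whether the excess follows them. An unlinked mutator can be crossed out, or the strain rebuilt from a verified parent, comparing several independent transformants. Sequencing is the fallback.

If the excess follows the intended genotype, establish a strain-specific baseline with more replicates, or use a milder allele for weak compounds. Telomere capping mutants such as cdc13 can grow normally while some cells expose mutation-prone single-stranded DNA tens of kilobases inward, far enough to reach native CAN1. For these, test whether growth at 23°C or moving the reporter well beyond 90 kb from any telomere lowers the background. Freeze single-use aliquots of a validated clone and set an acceptable range for untreated controls.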